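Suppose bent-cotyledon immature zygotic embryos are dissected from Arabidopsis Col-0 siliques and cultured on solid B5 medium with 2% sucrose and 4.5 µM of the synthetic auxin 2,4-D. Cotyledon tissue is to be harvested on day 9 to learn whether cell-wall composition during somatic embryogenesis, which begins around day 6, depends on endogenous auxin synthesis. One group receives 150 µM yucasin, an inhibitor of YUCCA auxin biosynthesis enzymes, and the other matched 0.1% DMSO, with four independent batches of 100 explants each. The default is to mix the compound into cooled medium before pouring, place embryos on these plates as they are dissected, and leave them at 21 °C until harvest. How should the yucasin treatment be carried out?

Mixing an inhibitor into agar and leaving tissue on it works well when the process of interest starts promptly and the compound lasts throughout. Your process begins around day 6 and is sampled on day 9, so both conditions need a look.

Adding yucasin to cooled medium avoids heat damage, and your matched DMSO and four batches cover solvent effects and batch variation. The 2,4-D supplies an auxin signal regardless of YUCCA activity, but both groups receive it, so you can still ask what endogenous synthesis adds.

Timing is harder to dismiss. Freshly dissected embryos are still developing, and they spend the first days recovering, growing and responding to 2,4-D. Blocking their auxin synthesis throughout risks impairing growth or survival, or stopping the cotyledons from ever becoming competent to form embryos. A wall difference on day 9 could then reflect tissue that went astray before embryogenesis began, and the DMSO group could not separate that from the effect you want.

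There is also the question of persistence. Yucasin has an oxidizable sulfur group, and nothing you describe establishes its activity after six to nine days in agar at 21 °C. If it decays, the default gives the strongest inhibition before your window and the weakest during it, making a negative result ambiguous too.

Replacing plates from the outset would address decay but retain the early exposure. Starting shortly before onset addresses both, and a day should allow uptake and some decline in existing auxin. It leaves early induction untested, but your question concerns the walls during embryogenesis.

I would therefore start all explants on the B5, sucrose and 2,4-D medium without inhibitor. On day 5, divide each batch at random between freshly prepared plates of that medium containing either 150 µM yucasin or matched 0.1% DMSO, transferring both groups identically, and harvest the cotyledons on day 9.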